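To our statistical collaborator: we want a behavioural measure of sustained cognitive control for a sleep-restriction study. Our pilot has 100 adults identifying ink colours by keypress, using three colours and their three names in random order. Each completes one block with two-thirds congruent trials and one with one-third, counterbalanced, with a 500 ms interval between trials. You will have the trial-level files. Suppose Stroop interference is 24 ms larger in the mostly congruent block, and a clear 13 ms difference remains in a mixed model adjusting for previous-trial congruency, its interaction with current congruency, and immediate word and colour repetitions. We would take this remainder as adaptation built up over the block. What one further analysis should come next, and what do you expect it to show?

With three colours, each word in your mostly congruent block appears in its own colour two-thirds of the time and in each other colour one-sixth of the time. In the other block, every pairing occurs one-third of the time. So the blocks differ both in conflict and in how well a word predicts the key.

Counterbalancing makes practice and fatigue unlikely explanations, and a hundred participants with a clear effect makes noise an unattractive one. The short interval could encourage carryover from the preceding trial, but your model already addresses that.

However, adjusting for one previous trial treats everything older as sustained adaptation. A word can also retrieve the response made when it last appeared, even with other trials intervening. With three words in random order, about two-thirds of those last appearances lie beyond the preceding trial, where your repetition terms cannot see them.

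That retrieval favours exactly your result, although findings differ between labs on how much of the effect it explains. In the mostly congruent block, the word's last response will match the required one on about two-thirds of congruent trials and one-sixth of incongruent trials. In the other block, it matches on one-third of both. The resulting gap of one-half, applied to two-thirds of trials, means that a 30 ms advantage for matching would produce about 10 ms of apparent adaptation. That figure is illustrative, but it shows how little is needed. Simply adding word-colour frequency would not help, because it is confounded with the block-by-congruency interaction, whereas recent history varies within each condition.

I would refit the same model, adding whether the response at the current word's most recent appearance matches the response now required, and letting that effect vary with lag. I expect a matching advantage that fades with lag, and the 13 ms to shrink by half or more, possibly becoming indistinguishable from zero. I am fairly confident of shrinkage and less sure of its size. Anything left could still be accumulated word-response learning, so I would not yet call it sustained control.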